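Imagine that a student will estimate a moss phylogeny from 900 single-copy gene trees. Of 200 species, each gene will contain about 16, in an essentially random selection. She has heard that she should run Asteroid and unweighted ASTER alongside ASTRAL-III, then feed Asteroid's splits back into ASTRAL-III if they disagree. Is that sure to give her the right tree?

No, but it can show for certain that a search was too narrow.

If each species is recovered independently with probability p, a gene contains a given quartet with probability p⁴. Here p is 0.08, so 900 genes cover each quartet about 0.04 times on average. Most quartets are never observed.

ASTRAL-III maximizes agreement with the observed quartets, considering only trees built from a candidate set of splits, X. With over 90% of species missing, X can omit good splits. Adding Asteroid's splits, A, keeps every earlier candidate, so for the same gene trees:

best score using X ∪ A ≥ best score using X.

A strict increase therefore proves that the first search excluded a better-scoring tree.

Hybrid weighted ASTRAL offers no dependable shortcut. It outperforms ASTRAL-III with 20–60% randomly missing in simulations, but shows an unexplained drop below it at 80%.

She should run her three programs on the original gene trees and accept their tree if they agree. Otherwise, she should enlarge the search, take the rerun if it scores higher, and report surviving conflicts as uncertain.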